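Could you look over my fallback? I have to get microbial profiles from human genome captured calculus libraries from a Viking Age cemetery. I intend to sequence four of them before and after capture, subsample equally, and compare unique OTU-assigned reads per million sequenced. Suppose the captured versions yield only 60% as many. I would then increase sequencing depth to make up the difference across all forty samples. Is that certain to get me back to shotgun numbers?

No. It is the right thing to try first, but more sequencing helps only if the libraries still hold assignable molecules that you have not read.

Your comparison is the right one. Expect the capture workflow to roughly halve the fraction of apparent 16S reads assigned to OTUs, with no fall in the 16S proportion. The cause is unknown, and that fraction alone cannot separate lost usable reads from added unassignable ones. A lower assigned yield per million would show a real loss.

Proceed in stages. Process both versions identically, and leave duplicates in the total you divide by. If the yield holds, buy nothing extra. If it is 60%, take the four pilot libraries to 1/0.6, or about 1.7 times, the planned depth. Merge the runs, remove duplicates across them, and recount unique assigned reads.

If the counts approach your target, extend the order to the remaining samples. If they level off, stop paying for depth. Shotgun sequence any uncaptured material you can spare, or rarefy to the assigned counts you actually have.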